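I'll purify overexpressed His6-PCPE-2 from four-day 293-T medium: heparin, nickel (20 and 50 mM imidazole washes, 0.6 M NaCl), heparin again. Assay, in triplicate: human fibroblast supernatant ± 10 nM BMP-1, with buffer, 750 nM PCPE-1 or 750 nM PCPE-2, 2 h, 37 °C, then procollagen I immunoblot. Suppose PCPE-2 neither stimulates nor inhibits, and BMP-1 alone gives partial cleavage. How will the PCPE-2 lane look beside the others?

My blot reports procollagen processing by everything in the tube, so I first wonder whether an inert PCPE-2 preparation could carry something active. Native PCPE-1 or BMP-1 from 293-T cells could follow it on heparin, and 1% contamination would supply roughly 7.5 nM, enough to matter. However, both are untagged and should start well below the overexpressed protein, and nickel washes with 50 mM imidazole and 0.6 M salt should remove most of them. I doubt enough survives, and the lane without BMP-1 would expose protease carryover.

The fibroblast supernatant also contains its own PCPE-1 and proteases. These can give background processing and narrow the effect of added PCPE-1, but they are equal across lanes, and partial cleavage leaves room for change in either direction.

With BMP-1, I therefore expect the PCPE-2 lane to match the buffer lane, with the same mixture of procollagen, intermediates and cleaved products. The PCPE-1 lane should show less precursor and more product, perhaps modestly so given the endogenous enhancer. Without added BMP-1, PCPE-2 should again match buffer, while PCPE-1 may slightly increase background processing.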